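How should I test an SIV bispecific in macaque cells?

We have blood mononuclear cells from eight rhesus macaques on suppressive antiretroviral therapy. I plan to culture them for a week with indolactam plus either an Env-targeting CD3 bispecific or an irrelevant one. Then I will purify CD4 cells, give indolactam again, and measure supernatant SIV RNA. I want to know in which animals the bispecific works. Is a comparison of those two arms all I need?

Your final RNA comes from cells that have met indolactam twice, so it carries any effect of the first exposure along with that of the antibody. In blood cells from about half of people with suppressed HIV, that first exposure alone lowers the second response. Should macaque cells do likewise, both your arms could sit too low to separate, and you would not know that the baseline had fallen.

Split each animal's cells into replicate cultures with vehicle, indolactam alone, indolactam plus irrelevant bispecific, and indolactam plus active bispecific. Maintain antiretrovirals, and re-stimulate all four identically.

Compare indolactam alone with vehicle, and report every animal, grouped by whether RNA fell. Most importantly, ask whether the irrelevant-bispecific arm leaves room for the effect you expect. If you expect a halving, half its signal must be quantifiable and distinguishable from replicate scatter.

Where it does not, record a null as inconclusive and try more cells. Where it does, accept active versus control as the bispecific's added effect on inducible SIV RNA under your regimen.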